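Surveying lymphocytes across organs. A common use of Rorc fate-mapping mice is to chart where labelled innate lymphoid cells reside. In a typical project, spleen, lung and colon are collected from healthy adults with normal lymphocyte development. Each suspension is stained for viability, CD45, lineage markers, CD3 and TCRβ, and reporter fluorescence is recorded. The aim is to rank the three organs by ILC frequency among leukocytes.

Most investigators would first compare the reporter-positive, CD3-negative, TCRβ-negative gates directly. Those gates, however, admit fate-labelled αβ T cells that have reduced their surface receptor complex. Such cells may supply about two fifths to four fifths of the events, and because their share differs between organs, even the ranking may be wrong. These proportions are only a guide, as few animals underlie them.

The remedy is to exclude CD5-positive cells, since CD5 persists when the receptor is lost. Assign it a dedicated channel where possible, as a shared dump obscures dim cells. After selecting live CD45-positive singlets that are reporter-positive and negative for lineage, CD3 and TCRβ, examine CD5. A fluorescence-minus-one control and the organ's own T cells locate the boundary. Record the positive fraction, f, separately for every organ of every mouse, and rank the organs on apparent frequency × (1 − f).

Publish the CD5 plots with the ranking. Samples acquired without CD5 cannot be rescued with a borrowed fraction. Either stain new material or report a marker-defined population that may contain many T cells.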